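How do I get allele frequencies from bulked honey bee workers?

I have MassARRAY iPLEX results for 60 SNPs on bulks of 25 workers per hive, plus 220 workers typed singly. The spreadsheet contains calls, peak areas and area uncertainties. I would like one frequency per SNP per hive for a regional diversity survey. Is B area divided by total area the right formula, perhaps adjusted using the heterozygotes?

Bring the uncertainty columns into the calculation first. An allele that a bee lacks often still gets a little area, probably from baseline noise, so raw ratios smear homozygotes toward the middle, especially in weak wells. Subtracting the uncertainty can remove much of that smear while heterozygotes hardly shift.

For single bees and bulks, use x = area_A − uncertainty_A and y = area_B − uncertainty_B. Discard readings with x + y below about 3, set remaining negatives to zero, and compute p = atan2(y, x)/(π/2) in radians.

Next, average p within the AA, AB and BB bees at each SNP. Assign those means frequencies of 0, 0.5 and 1, and interpolate each bulk linearly between them, clamping at the ends. Your heterozygote adjustment fixes only the midpoint. If BB bees average 0.8, it would leave a pure BB hive looking polymorphic.

The evidence for subtraction is limited to cluster plots from one panel, so plot sqrt(x² + y²) against p both ways. Look for tighter homozygotes, and check that faint real peaks from rare alleles survive.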